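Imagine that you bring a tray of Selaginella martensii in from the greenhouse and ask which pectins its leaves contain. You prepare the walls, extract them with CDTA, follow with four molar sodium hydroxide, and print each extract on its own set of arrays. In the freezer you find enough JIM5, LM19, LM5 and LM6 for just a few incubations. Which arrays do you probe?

Start with the sodium hydroxide arrays, for all four antibodies. Flowering plants teach us to look in CDTA, but spikemosses surrender their pectin epitopes mostly to alkali, so that habit could convince you the pectin is missing. And yes, I include JIM5. Alkali removes esters, yet JIM5 can still find homogalacturonan in this extract, and LM19 checks for what it overlooks. Few spikemoss species have been examined, so spend whatever is left on CDTA, and compare unsaturated spots from equal amounts of starting wall to see how yours behaves.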